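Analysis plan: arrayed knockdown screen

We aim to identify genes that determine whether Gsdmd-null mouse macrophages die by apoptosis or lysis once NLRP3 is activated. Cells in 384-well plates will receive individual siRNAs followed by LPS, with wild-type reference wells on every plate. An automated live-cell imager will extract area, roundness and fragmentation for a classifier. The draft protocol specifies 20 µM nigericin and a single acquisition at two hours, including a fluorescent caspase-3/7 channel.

Screens ordinarily classify endpoint shapes and confirm apoptosis by reporter positivity, but both steps can fail here. Nigericin can swell Gsdmd-null cells whose apoptotic caspases are active, probably osmotically, so the classifier would label them lytic. Pyroptotic cells also turn reporter-positive.

We will therefore replace nigericin with 5 mM ATP. Priming will use 100 ng/mL LPS for three hours, with the reporter and 0.1 µg/mL propidium iodide (PI) present for the last two. Imaging will occur at baseline, immediately after ATP, and every few minutes until beyond two hours.

Software will subtract each cell's reporter onset time from its PI onset time, with the wild-type spread defining simultaneity. Shrunken, fragmented cells with a clearly positive lag will count as apoptotic regardless of later rupture. Swollen cells with simultaneous signals will count as primary lysis, and discordant cells as ambiguous. Passing blebs will be ignored, and NLRP3-inhibited wells will reveal ATP's independent effects.

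Because experience across laboratories is mixed, a pilot plate will compare both triggers before screening begins.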